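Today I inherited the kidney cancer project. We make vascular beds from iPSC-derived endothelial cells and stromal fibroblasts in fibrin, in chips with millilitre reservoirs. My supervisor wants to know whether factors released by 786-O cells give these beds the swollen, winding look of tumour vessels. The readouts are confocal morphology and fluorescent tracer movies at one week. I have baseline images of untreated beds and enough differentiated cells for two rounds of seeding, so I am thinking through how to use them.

The decision that matters most is how much conditioned medium to give. Half-and-half feels natural, but it tends to keep vessels growing when they should stabilise, and I could end up with striking pictures and no tracer movies. I will begin at one-third. That figure comes from qualitative experience with one colorectal line, so round one must check it in our cells.

First, I will leave 20 mL of medium on about a million 786-O cells for five days and spin out the debris. A flask without cells will supply a matched control, since serum and base medium could have effects of their own.

Second, newly seeded chips will have complete endothelial medium for 24 hours. After that, my standard arm, including its controls, gets no added VEGF or FGF, because that is the schedule behind the one-third dose. Continued supplementation gives open unconditioned networks in some hands, so a parallel arm will keep both factors. Each arm needs chips with and without tumour medium.

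Third, at 48 hours I will start feeding 2 mL of conditioned medium plus 4 mL of fresh medium carrying that arm's supplements at 1.5-fold strength. A few chips will get one-fifth instead, with the fresh portion supplemented at 1.25-fold.

Fourth, I will return the reservoir difference to about 10 mm and swap its direction every day, for interstitial flow of a few micrometres per second. Medium gets replaced every second day. I should not be alarmed by some broken segments near day five.

Finally, at about 168 hours I will add 70 kDa dextran and measure shape against unconditioned beds. I am looking for bulbous vessels roughly half again as wide, with modestly more area, though length and junction density may stay put. If gel peels away or dextran cannot get across, I go lower. Round two will use whichever dose and schedule changes morphology while filling reliably.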